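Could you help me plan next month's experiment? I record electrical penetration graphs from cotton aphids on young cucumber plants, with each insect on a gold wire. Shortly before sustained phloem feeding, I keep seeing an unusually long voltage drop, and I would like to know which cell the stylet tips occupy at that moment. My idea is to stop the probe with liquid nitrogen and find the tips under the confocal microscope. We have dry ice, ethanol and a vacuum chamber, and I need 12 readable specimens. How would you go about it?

The choice that matters most is where the nitrogen lands. Have the aphid hanging under the leaf, and pour onto the top. Aiming at the insect sounds faster, but the stream tends to sweep it away and drag out the stylets, which are your marker for the cell. The blade shields it while the cold passes through.

1. Strap a leaf, still on its plant, to a rotating holder with an access hole. Fix the gold wire to a contact on the holder so that everything turns together.
2. Let the aphid grip the upturned underside, then gently invert the leaf, keeping the space above clear. If it is already feeding, confirm that the signal continues.
3. If your chamber is suitable, hold the nitrogen under vacuum for several minutes until it freezes, and pour within about 15 seconds of releasing the vacuum. This should reduce insulating boiling, although ordinary nitrogen may suffice.
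4. When the long drop appears, pour onto the upper surface while still recording.
5. Cover the leaf immediately with powdered dry ice.
6. Cut it off into 95% ethanol at −78.5 °C. Allow at least two days there and at least one at −20 °C, then warm it slowly in a foam box.
7. Search the underside in ethanol with a stereomicroscope and transmitted light. Keep leaves without aphids, since the body usually breaks off and leaves the stylets embedded.
8. Dissect from above down to the phloem, removing the xylem. Only then excise about 50 mm² around the stylets for staining and imaging.

Check that the waveform lasted until freezing and that the tips are visible. Mark unidentifiable cells as uncertain.

Even so, only one attempt in two or three will retain stylets, so book at least 24 to 36 freezes, plus spares for dissection losses. The benefit of shielding is unmeasured and rests on experience with small aphids on thin melon leaves, so adjust those numbers after a cucumber pilot.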